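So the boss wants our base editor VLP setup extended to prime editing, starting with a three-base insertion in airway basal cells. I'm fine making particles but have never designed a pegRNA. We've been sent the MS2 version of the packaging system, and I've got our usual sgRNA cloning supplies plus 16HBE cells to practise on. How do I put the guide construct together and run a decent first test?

Build a U6 epegRNA containing, in order, the spacer, MS2-bearing scaffold, reverse transcription template, primer binding site (PBS) and tevopreQ1 motif. Your usual sgRNA vector lacks the packaging hairpin and protective motif, so ask the sender for their guide backbone and a validated HEK3 control. Golden Gate assembly with annealed spacer, scaffold and extension oligos works, but check the enzyme and overhangs.

Use PRIDICT or PrimeDesign to choose spacers nicking just upstream of the insertion, ideally within ten bases. Try PBS lengths of 10 and 13 nucleotides, with templates extending about 10 or 15 beyond the insertion. Two spacers gives eight constructs. Disrupt the PAM or seed if possible, and avoid runs of four Ts or a C at the start of the extension.

Use native 20-nucleotide spacers, and don't let the software or overhangs add the customary extra 5' G, which can reduce epegRNA loading and VLP editing at some targets. If your best spacer doesn't start with G, also test it in particles with G replacing the first base.

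Screen by transfection with PEmax in 293Ts, provided they carry your starting allele, then package the best three using the sender's plasmid ratios. Try the leader with an MS2-tagged nicking guide too. Concentrate about 100-fold and put 1, 3 and 10 µL on subconfluent 16HBE cells in 96-well plates, alongside HEK3 and untreated controls. Sequence at 72 hours for precise insertions and indels.

If HEK3 fails too, troubleshoot the particles, and if only yours fail, revisit the design. Retitrate on basal cells while they're proliferating, since the 16HBE dose may not transfer.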